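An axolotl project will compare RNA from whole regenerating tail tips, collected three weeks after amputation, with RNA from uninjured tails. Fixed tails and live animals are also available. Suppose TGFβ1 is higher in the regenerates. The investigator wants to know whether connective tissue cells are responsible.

**Why can't the increase answer her question?**

The extract includes RNA from nucleated red cells. In adult newts, these cells express growth factor genes and build up in limb blastema vessels, and the blastema-enriched gene Newtic1 marks them rather than resident cells.

**Does it follow that blood explains her result?**

No. The link is known for Newtic1 in adult newt forelimbs, and not every lab gets the same results, so she must check it for her gene in axolotl tail. She can start with whole blood and, if it is positive, test purified erythrocytes. A negative leaves red cells at the wound still in question.

**What should she examine before naming a source?**

She needs three-week sections, with erythrocytes and vessel walls identified, to see whether the signal is inside vessels. Because TGFβ1 protein can spread, she could try in situ hybridization, checking whether the transcript concentrates in globin-positive cells. Meanwhile she should report higher expression in the whole tail tip and name red cells as one candidate.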